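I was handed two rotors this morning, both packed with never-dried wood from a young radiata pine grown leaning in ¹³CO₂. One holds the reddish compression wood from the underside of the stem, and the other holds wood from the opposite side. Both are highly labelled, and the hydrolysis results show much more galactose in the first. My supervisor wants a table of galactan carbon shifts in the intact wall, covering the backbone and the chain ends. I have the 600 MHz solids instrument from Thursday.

My instinct is to treat galactan as mobile and run direct-polarisation INADEQUATE with fast recycling. That habit comes from primary walls, though. In compression wood, galactan is relatively immobile and disordered even without drying, so I should expect broad lines overlapping cellulose. INADEQUATE would give me scraps of the assignment, even with cross polarisation (CP), and adding water is unlikely to rescue it.

I will instead let spin diffusion show me each residue from its most distinctive carbon, C4.

First, I will record a 2D ¹³C–¹³C CP proton-driven spin diffusion spectrum of each rotor under identical conditions. I will use room temperature, 12 kHz spinning, a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Mixing will be 30 ms, which keeps transfer mostly inside one residue. At 400 ms I would be picking up neighbouring polymers.

Next, I will process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one. From each I will pull slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose.

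Then comes the step that deals with the overlap. Opposite wood is poor in galactan, so it supplies my background. At each position I will calculate difference = compression slice − k × opposite slice, initially choosing k to match the two spectra at cellulose C4, 89 ppm. I will move k up and down and keep only peaks that hold their positions.

Each difference should contain a complete galactose pattern, however broad. For the backbone, that means C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. The hydrolysis results already confirm enrichment independently.

My table will list shifts without amounts, since opposite wood has some galactan of its own and differs in other polymers.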